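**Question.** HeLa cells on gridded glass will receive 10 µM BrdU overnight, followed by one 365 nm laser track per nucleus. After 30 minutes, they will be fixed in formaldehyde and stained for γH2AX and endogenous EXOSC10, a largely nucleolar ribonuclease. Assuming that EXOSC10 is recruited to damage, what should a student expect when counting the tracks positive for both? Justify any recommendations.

**Model answer.** The count depends on seeing a protein at a new site when most of it is concentrated somewhere else. A dense depot overwhelms weaker features in an image, and probably also limits the supply available to relocate.

The depot here is the nucleolus. The student should therefore expect clear γH2AX tracks, brilliant nucleoli, and EXOSC10 stripes that are weak or seemingly missing. The count will tend to understate recruitment, and could suggest that there is none.

EXOSC10 should be moved into the nucleoplasm beforehand by adding 40 nM actinomycin D one hour before irradiation (2 µL of 40 µM stock in 2 mL). This preferentially inhibits RNA polymerase I and makes the stripes prominent. The dose must remain low, since recruitment appears to require polymerase II transcription: at 8 µM, the same drug inhibits that enzyme too and impairs the response being counted.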